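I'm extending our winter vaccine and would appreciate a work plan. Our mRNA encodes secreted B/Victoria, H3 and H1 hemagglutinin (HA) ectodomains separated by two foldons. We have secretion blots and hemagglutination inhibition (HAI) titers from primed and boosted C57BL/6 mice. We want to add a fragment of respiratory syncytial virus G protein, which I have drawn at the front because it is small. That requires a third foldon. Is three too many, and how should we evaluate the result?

Three foldons are workable. The larger risk is the fragment at the front, because a domain preceding B HA can cut HAI against B and sometimes its neighbor. Flanking foldons and long linkers do not reliably protect either response.

1. Redraw the main candidate as signal peptide, B, H3, H1, then the G fragment. Surround each foldon with glycine-rich linkers, using a long one after it.
2. If resources allow, make your original drawing as a comparator. The preferred order rests on limited mouse work with a single B/Victoria strain, and your fragment could behave differently.
3. Check that each protein is secreted at full length.
4. Prime and boost with the candidates and your existing vaccine in parallel. Assay G-binding IgG and HAI for all three strains, since losses can reach beyond the new junction.
5. For each strain, take the candidate's mean log2 titer minus the existing vaccine's as d. The geometric mean titer ratio is 2^d. Transform the confidence limits of d in the same way.
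6. If the fusion sacrifices potency, keep your HA construct and co-formulate a second mRNA encoding the fragment.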